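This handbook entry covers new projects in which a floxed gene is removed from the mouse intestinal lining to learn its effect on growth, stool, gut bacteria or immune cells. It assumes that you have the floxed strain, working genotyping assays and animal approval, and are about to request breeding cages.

1. Choose a driver that deletes throughout the epithelium, and record its stock number. Surviving normal patches can apparently sustain the whole animal. For Lsd1, use JAX 021504 and anticipate reduced growth and diarrhea. Constitutive Tg(Vil1-cre)20Syr misses around a tenth to two fifths of the lining and gives outwardly normal mice.
2. Mate the driver to fl/fl animals, then mate Cre-positive fl/+ progeny to fl/fl. This supplies one quarter knockouts and one quarter Cre-negative fl/fl controls.
3. Stain the target protein in Swiss rolls of all four gut segments from several knockouts. Stroma verifies the antibody. PCR only proves that some cells recombined.
4. Expand only when the proportion of positive crypts is close to zero in every segment and mouse, because no safe allowance is known. Otherwise, replace the driver.
5. Begin weighing by day 14, since deficits can emerge with solid food.
6. Repeat the staining at harvest. Outcomes are inconsistent between laboratories and alleles, so each cross needs its own evidence.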